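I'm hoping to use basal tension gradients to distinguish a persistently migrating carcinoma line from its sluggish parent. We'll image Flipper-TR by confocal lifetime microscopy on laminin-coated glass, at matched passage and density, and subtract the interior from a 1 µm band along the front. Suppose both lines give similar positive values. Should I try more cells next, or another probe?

Before either, consider that your band covers a place where two different populations overlap. When a readout lumps them together, the unwanted one can make unlike samples resemble each other. Membrane simulations with very different calcium binding give similar depth profiles, because bound ions and nearby hydrated ions are tallied together.

Your populations are the adhered membrane and the free membrane just above it. On glass, the free one reads roughly 0.25 ns higher, comparable to the entire gradient of about 0.2 ns. Both lines could score positive even if only one sustains a gradient, and you might wrongly call them equivalent.

Reanalyse the same images. Your band sits within a 1–2 µm high-lifetime rim, probably caused by that overlap, which appears whether or not an edge advances. Protrusion produces a much longer, nearly straight decline. Define fronts by motion, drop the outer 2–3 µm, and fit each cell to about 10 µm, with an identical window for both lines. Compare these slopes, expecting around 0.01–0.02 ns/µm in persistent migrators, and confirm that trimming another micrometre hardly changes them.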